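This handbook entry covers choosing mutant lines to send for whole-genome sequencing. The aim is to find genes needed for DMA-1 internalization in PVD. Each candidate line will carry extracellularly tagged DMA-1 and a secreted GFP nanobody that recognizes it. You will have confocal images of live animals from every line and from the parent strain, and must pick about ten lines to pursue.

1. Keep dim lines in the running. AP-2 loss lowers this reporter's signal, so choosing only bright lines could throw away the mutants you want. Internalized nanobody probably accounts for most of the normal green, but that explanation is unproven.

2. Reimage candidates beside wild type, an AP-2 mutant and a control without the extracellular tag, using identical settings. Use endogenous DMA-1 with a cytoplasmic red tag, since overexpression drives it into the axon. Red alone marks biosynthetic receptor, while red with green marks present or past surface exposure.

3. Mark RAB-7 in a third color and sum punctate and diffuse green separately to see which pool changes. Green away from RAB-7 is not necessarily on the surface.

4. Compare red signal, cell-body retention and nanobody secretion. A line that makes or delivers less receptor or nanobody can be dim with normal uptake.

5. Reserve statements about surface abundance for a surface-restricted assay, such as acid quenching of extracellular pHluorin.

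6. Give sequencing priority to lines that pass step 4 and selectively lose endosomal green, as that pattern supports reduced uptake.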